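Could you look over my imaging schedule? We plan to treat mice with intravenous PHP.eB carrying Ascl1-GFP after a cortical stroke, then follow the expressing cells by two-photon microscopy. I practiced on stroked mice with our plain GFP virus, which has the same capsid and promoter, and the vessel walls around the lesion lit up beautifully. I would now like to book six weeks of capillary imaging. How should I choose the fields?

A cell glows only after the vector reaches it and expression persists, and both injury and cargo can affect those events. Your bright vessels could therefore be nearly dark with Ascl1, despite the matching capsid and promoter. Evidence across cargoes is thin, so check before booking.

Give Ascl1-GFP itself to stroked mice at your intended dose, route and time, alongside stroked and healthy GFP controls. Around days 3 and 7, and at six weeks, stain sections for GFP, Ascl1 and endothelial, neuronal and glial markers. Choose fields wherever the treatment vector actually expresses.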